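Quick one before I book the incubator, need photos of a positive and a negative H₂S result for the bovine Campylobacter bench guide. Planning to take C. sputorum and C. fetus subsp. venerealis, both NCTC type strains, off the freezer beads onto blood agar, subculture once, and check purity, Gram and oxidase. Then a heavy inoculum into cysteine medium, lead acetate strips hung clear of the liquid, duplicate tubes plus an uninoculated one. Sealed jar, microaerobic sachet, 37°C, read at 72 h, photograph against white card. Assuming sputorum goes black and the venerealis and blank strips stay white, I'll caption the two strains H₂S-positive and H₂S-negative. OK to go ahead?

What I need to work out is what a white strip means for this organism. With enteric bacteria, an H₂S result usually means blackening of an iron medium such as triple sugar iron agar. Lead acetate over cysteine is much more sensitive, and campylobacters can give different answers in the two tests. C. sputorum should be positive in both and classical C. fetus subsp. venerealis negative in both, so your type strains are a sensible pair.

The distinction matters for the guide, though. C. fetus subsp. fetus and venerealis biovar intermedius are typically strip-positive while remaining negative in iron agar. Your labels would be correct for these two strains, but a reader could take an unqualified caption to mean that a black strip excludes venerealis.

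I also wonder about the shared jar, since H₂S from sputorum could reach neighbouring strips through loose caps. That would cause false darkening, which the uninoculated tube is there to reveal. If the blank and venerealis strips stay white, it has not spoiled the photographs. The blank also covers sulfide released by the medium itself, and hanging the strips clear avoids lead inhibiting the cultures.

Could venerealis stay white simply because it is struggling? It is fastidious, but a fresh, checked subculture, a heavy inoculum and 72 hours at 37°C in a microaerobic atmosphere give it a fair test, and negative is its expected reaction. Some sachets supply no hydrogen, which can help sputorum grow, but a black strip would show that conditions were adequate for it.

I would book the incubator and run the bench work as planned. My one precaution is to make the captions specific, giving the NCTC numbers and the cysteine and lead acetate method, so that the negative is not applied to every venerealis isolate. I am fairly confident that the risk of misleading photographs is then small.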